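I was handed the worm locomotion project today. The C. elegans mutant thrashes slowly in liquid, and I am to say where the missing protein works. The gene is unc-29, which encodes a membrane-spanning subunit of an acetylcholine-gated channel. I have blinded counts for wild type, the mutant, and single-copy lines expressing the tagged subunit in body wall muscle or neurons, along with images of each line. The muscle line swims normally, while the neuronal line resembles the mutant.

Could the protein be working somewhere other than where we expressed it? I would worry about that with a proprotein convertase such as EGL-3. Those enzymes pass through the secretory pathway and can sometimes rescue from tissue that makes no detectable substrate, perhaps after release. Even that varies between labs and phenotypes, so I would have to check it with several promoters and tissue-specific deletion.

UNC-29, though, is part of an ion channel. It stays in the membrane of the cell that made it and passes current into that cell. It has no comparable route to a distant target, so the ordinary reading applies, and I do not need extra intestinal lines to look for one.

I will confirm from the existing images that each promoter expresses where intended. Then I will compare thrashing rates with the mutant and wild type and report the differences with confidence intervals. Provided those agree with my first look, I will write that UNC-29 acts in body wall muscle to support swimming.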